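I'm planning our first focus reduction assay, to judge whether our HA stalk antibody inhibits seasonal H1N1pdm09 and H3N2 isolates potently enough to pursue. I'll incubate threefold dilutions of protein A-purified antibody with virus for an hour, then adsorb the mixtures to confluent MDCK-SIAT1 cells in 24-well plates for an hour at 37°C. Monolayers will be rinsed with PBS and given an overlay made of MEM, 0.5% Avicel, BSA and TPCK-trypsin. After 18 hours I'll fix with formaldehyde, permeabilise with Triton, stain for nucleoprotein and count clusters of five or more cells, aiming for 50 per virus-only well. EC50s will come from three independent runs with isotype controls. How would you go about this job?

The cells and overlay are the first things to consider. MDCK-SIAT1 cells suit recent H3N2 and H1N1pdm09 isolates, and trypsin with BSA instead of serum supports multicycle growth. Avicel at 0.5% is fairly thin, but should confine spread for 18 hours if the plates are left undisturbed. Slower isolates may make small foci, though your virus-only wells will reveal that when you set the inoculum.

Nonspecific inhibition seems unlikely to mislead you. Protein A purification removes most serum inhibitors, and the isotype control covers buffer and general IgG effects. Nucleoprotein staining also avoids competition between your antibody and the detection reagent.

The more serious risk is when the antibody is present. Stalk antibodies generally allow attachment and instead travel with the virion into the endosome, where they block fusion. Your preincubation captures that activity. However, they can also hinder cleavage of newly made HA0, reduce virion release, partly by obstructing neuraminidase, and neutralise progeny. Rinsing and adding an antibody-free overlay removes those opportunities, so any virion that escapes at entry can form a normal focus. Your EC50 would describe neutralisation of the inoculum and could understate potency under continuous exposure. The gap may differ between isolates, making a useful antibody look weak or narrow, and the isotype control would not reveal this.

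I would run the assay with one change: include antibody in the overlay at the same final concentration as in each well's inoculum, doing likewise for the isotype control. Intact IgG should largely withstand the usual trypsin concentration, and your five-cell threshold will then register strongly restricted spread as well as blocked entry. I am fairly confident that the washout risks underestimating this antibody, although the size of the effect depends on its epitope and dissociation rate.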